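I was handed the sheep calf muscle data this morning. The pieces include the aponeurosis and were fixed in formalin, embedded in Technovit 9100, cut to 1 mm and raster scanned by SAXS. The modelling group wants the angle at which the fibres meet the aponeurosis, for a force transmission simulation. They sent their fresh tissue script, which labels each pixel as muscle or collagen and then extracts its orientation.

The resin catches my eye. Technovit 9100 can erase collagen's meridional peaks, tough as collagen is, while the muscle peaks survive at about 1.4 times native q. Their script could mislabel both tissues and corrupt every angle. I will find the muscle pair in summed equatorial profiles, starting near 0.25 and 0.43 nm⁻¹, and take the fibre axis as perpendicular to that scattering. Evidence here is thin, so I will check summed meridional profiles for collagen orders. If none appear, I will outline the aponeurosis from a stained adjacent section.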